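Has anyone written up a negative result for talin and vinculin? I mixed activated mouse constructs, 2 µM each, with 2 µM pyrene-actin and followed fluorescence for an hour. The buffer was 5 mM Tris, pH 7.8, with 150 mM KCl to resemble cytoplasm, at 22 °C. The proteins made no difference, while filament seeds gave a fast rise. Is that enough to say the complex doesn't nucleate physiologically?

Not yet. You have given the complex a cell's salt without its temperature or pH. Salt screens electrostatic contacts, and in a cool, alkaline buffer you should expect this nucleation to disappear at around half your KCl concentration. Warmth and neutral pH favor assembly and allow strong stimulation at 100 mM.

Change all three in one experiment. Use 37 °C, pH 7.0 and 100 mM KCl, with 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Set the pH warm, since Tris falls about 0.03 units per degree. Record actin alone, each protein and both together, then express the maximum slopes relative to actin alone.

Also run that set at 25 mM KCl, pH 7.8 and 20 °C. Your seeds only show that the actin is good, whereas this tests the complex. If both sets are negative, question your constructs or purification.

If the warm assay works, step back toward 150 mM, where activity remains uncertain. Add profilin before making any physiological claim, because it suppresses much of this nucleation.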